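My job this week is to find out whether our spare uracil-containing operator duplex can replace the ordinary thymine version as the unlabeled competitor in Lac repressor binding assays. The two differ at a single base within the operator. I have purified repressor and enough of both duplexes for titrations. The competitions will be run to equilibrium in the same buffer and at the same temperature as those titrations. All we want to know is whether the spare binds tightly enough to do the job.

A dissociation constant comes from following the bound fraction as protein concentration rises, so it rolls every favorable and unfavorable interaction into one net figure. Is a net figure enough for me?

It wouldn't be if I meant to say whether the protein recognizes the thymine methyl. I remember that purified phage 933W repressor binds almost normally with uracil at one operator position, even though its footprint changes sharply and it strongly prefers 5-methylcytosine to cytosine there. For a claim about recognition, I would follow an unchanged Kd with a comparison of C:G and 5-methyl-C:G.

But this duplex only has to take up repressor at equilibrium, in the buffer I'm measuring in. That depends on its concentration and net affinity. Even a differently shaped complex would compete just as well at the same Kd, so extra variants and footprints couldn't change my answer.

I'll titrate the thymine and uracil duplexes in parallel and fit both curves. If the Kd values are about equal, the spare goes into the assay at our usual competitor concentration.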